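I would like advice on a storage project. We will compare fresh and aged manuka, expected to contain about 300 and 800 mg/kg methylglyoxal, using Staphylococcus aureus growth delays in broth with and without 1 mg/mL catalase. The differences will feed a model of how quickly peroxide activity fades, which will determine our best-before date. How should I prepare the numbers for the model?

Raw differences could make peroxide activity look more durable than it is. Your catalase dose usually shortens reagent methylglyoxal's delay in broth, and your aged honey should contain more methylglyoxal. Rescue within honey itself remains unconfirmed.

Test methylglyoxal matched to each sample and dilution, with and without catalase, and report any rescue. Treat the hours removed from honey as upper estimates. For lower estimates, try subtracting the hours removed from the matched controls, stopping at zero. This correction is unvalidated, so model both ends and provisionally adopt the earliest date they support.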